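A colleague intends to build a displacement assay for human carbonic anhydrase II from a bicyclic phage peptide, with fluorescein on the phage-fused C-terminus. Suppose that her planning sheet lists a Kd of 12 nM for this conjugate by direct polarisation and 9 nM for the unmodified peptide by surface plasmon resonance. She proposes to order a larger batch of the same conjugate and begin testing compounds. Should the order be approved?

A polarisation curve arises because a small fluorescent peptide tumbles quickly when free and more slowly when bound to protein. The affinity fitted to it therefore belongs to the whole conjugate, including dye and linker. Surface plasmon resonance detects material accumulating at a sensor surface, so it can give the affinity of the peptide alone.

Those values can be far apart. A bicyclic peptide that binds tightly unlabelled can appear a hundred or more times weaker with fluorescein at its phage-fused C-terminus than at its N-terminus. One peptide recognising E. coli PBP3 is all that this rests on, but it makes comparing both ends worthwhile for an untested tracer. The warning sign is a conjugate that looks much weaker than its unlabelled parent.

Here the sheet gives 12 nM with the dye and 9 nM without it. For different techniques, often run in different buffers and at different temperatures, that is agreement. The label is not hiding any substantial affinity, and an N-terminal version is not needed for this decision.

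She can follow the ordinary routine.

1. She should confirm the new batch's mass and purity, then repeat the protein titration to check that it performs as expected.
2. She should choose a low tracer concentration that reads well above background, with enough protein to bind about half of it.
3. She should put tracer-only wells and tracer-plus-protein wells on each plate to define the signal range.
4. She should check that a known binder, such as the unmodified peptide, displaces the tracer progressively as its concentration rises.
5. She can then titrate her compounds, moving to surface plasmon resonance for any that cluster at the limit set by the protein concentration.

The C-terminus is a sound place for this peptide's dye. Approve the order as written.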